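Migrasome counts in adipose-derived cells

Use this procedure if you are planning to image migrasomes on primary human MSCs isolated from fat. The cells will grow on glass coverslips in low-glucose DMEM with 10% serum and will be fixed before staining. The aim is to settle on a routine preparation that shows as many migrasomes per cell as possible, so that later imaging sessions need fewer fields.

Try poly-L-lysine beside fibronectin before committing to a coating. Fibronectin is the conventional pick because migrasomes grow on fibres trailing from moving cells. Yet human bone marrow MSCs show more per cell at 24 hours on poly-L-lysine than on fibronectin, laminins, collagen IV or glass alone. That applies to passages 3–5 from healthy young adults. Whether fat-derived cells behave likewise is an open question, which these steps will answer for your culture.

1. Coat one set of coverslips with poly-L-lysine at 5 µg/cm² and another with fibronectin at 5 µg/cm². Keep to glass and this dose, because the advantage cannot be assumed on plastic or at other amounts.
2. Seed both sets from one cell suspension in your serum-containing medium, so that only the coating differs.
3. Fix both at about 24 hours. Marrow cells on fibronectin have fewer migrasomes each by 72 hours, with more lying detached, so extra days are a poor bet. Treat 24 hours as a starting point, since the optimum on poly-L-lysine remains to be found.
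4. Stain with fluorescent wheat germ agglutinin, and search along retraction fibres, at branches and at tips for swellings. Include cells with no obvious trail, because an MSC can produce migrasomes just by withdrawing its edge.
5. Stain for TSPAN4 too, with the fibronectin sample as the positive control. The lectin labels membranes broadly, so the marker is needed to confirm identity.
6. Count lectin-stained migrasomes on a minimum of 50 cells per coating, and repeat with an independent culture so that one plating does not decide the matter.

These counts describe what is present at fixation and tell you nothing about harvest yield or function. Use fibronectin for migration trails and for chemoattraction or uptake assays. For routine imaging, choose poly-L-lysine if it gives more per cell in both cultures, and stay with fibronectin if it does not.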